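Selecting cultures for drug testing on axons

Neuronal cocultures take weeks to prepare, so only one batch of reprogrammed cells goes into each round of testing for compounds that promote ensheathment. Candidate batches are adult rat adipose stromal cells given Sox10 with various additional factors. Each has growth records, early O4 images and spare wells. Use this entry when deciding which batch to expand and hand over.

1. Do not select on growth or O4. Sox10 alone produces both without full conversion, and an unconverted batch could make useful compounds look inactive.

2. Keep transgenes active and assess spare wells at around four and six weeks. Converted cells only begin appearing in weeks three to four.

3. Stain nuclei and myelin-associated glycoprotein (MAG). It comes on early here and is missing from the source cells, which already show CNPase, O1, MBP and MOG.

4. Define background with vector-only wells, then count MAG-positive cells with compact bodies and branching processes across whole wells, because colonies are patchy.

5. Choose the batch that most exceeds a Sox10-only control in 100 × converted cells / intact nuclei. Note colony counts and the Sox10-positive fraction, since outgrowth also raises this value.

6. Before dosing, confirm that cells ensheathe multiple axons, and check periaxin and myelin protein zero for Schwann cells, which share MAG. This pilot matters because the evidence is from one laboratory and compact myelin has not been consistently shown.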